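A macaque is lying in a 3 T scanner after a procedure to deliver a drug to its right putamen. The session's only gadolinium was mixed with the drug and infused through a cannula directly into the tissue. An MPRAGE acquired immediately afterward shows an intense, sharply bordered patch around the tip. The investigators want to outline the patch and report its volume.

The usual approach is to trace enhancement on MPRAGE, which can miss faint leakage after an intravenous injection. Whether that flaw matters here follows from how the signal arises.

A voxel's brightness reflects roughly three contributions: native tissue, gadolinium in tissue, and gadolinium in blood. After ultrasound opens the barrier, the second is often small, so the first can conceal it and the third can imitate it. FLASH flattens only the first. T1-SPACE, a variable-flip-angle 3D turbo spin echo, also darkens flowing blood, although its advantage differs among labs and needs a local check.

Here, however, the gadolinium went straight into the putamen. The blood contribution is negligible, and the intense patch dominates native contrast. The existing MPRAGE is therefore suitable.

Trace the patch on each slice, review it in three planes, and calculate volume = number of enclosed voxels × voxel volume. With 0.5 mm isotropic voxels, each contributes 0.125 mm³. Check that modest changes in the boundary threshold leave the volume nearly unchanged.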